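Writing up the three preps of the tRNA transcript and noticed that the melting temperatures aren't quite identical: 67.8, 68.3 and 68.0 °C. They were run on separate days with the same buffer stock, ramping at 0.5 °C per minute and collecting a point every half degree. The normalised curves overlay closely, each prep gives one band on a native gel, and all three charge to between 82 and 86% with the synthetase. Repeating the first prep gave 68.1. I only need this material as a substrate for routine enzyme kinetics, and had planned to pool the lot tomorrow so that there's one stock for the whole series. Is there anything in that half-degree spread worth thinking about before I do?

No, go ahead and pool them. Your first prep differed from itself by 0.3 °C on repeating, and the whole spread is only one sampling interval, so this is ordinary run-to-run variation. The matching charging levels are the best evidence that the preps are equivalent as substrates.

Measure the concentration and charging plateau once on the pool, use the chargeable concentration for your kinetics, and freeze it in single-use aliquots. For the write-up, you can report 68.0 ± 0.3 °C (mean ± SD, three preps).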